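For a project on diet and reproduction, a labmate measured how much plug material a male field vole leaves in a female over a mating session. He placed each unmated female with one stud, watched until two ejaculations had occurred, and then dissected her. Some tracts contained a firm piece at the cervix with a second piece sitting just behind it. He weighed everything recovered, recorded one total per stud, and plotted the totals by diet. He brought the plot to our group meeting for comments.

We agreed that the totals can stand. Two ejaculations and two pieces did bring to mind the difficulty with rival matings, where the piece at the cervix may combine both males' secretions even though it detaches cleanly from the one behind. In that design, neither male's plug mass can be read from the pieces, and size must come from single matings or a validated seminal vesicle proxy.

Here, however, the same stud supplied both ejaculations. However thoroughly they merged, all the recovered material is his. Our labmate also made no attempt to allocate pieces to the earlier or later ejaculation, so his result does not depend on what the join represents.

The right calculation is the one he used, which is to sum all pieces from a female and credit her only partner. That measures the material remaining at the end of the session, as he intended. He can retain the two-piece cases and proceed to test the difference between diets, with each stud contributing one observation.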